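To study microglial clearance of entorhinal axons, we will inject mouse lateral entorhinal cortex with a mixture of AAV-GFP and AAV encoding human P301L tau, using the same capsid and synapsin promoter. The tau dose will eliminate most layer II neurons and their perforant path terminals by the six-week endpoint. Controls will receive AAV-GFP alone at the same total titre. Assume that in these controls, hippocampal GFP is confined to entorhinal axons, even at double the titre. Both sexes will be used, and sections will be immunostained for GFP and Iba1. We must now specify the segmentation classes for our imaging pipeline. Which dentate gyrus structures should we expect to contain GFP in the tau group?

GFP starts in entorhinal neurons and fills their axons, which end in the outer molecular layer of the dentate gyrus. In the tau group, that layer should contain some surviving fibres along with swollen axons and fragments. Microglia will engulf part of this material, and astrocytes can do so too. Lysosomal acidity quenches GFP, but immunostaining will detect it until the epitope is digested, so inclusions are plausible, although six weeks may be past their peak.

The remaining question is whether everything leaving a dying axon ends up in glia. The controls exclude appreciable vector leakage or transfer from healthy terminals, even at higher titre. They cannot exclude transfer from terminals that are disintegrating, because that happens only in the tau group. Those terminals sit directly on granule cell dendrites, which are therefore well placed to receive whatever escapes.

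Released GFP protein would probably be diluted or degraded, giving a weak signal at most. However, any intact vector carried in the axons and then released could be amplified by expression in the recipient. The synapsin promoter would keep that expression low in glia but permit it in granule cells. Even modest transfer could thus fill a whole neuron, including dendrites running through the very layer where axonal debris is being scored. A pipeline that treats all GFP outside Iba1 as entorhinal would then overestimate surviving axons and underestimate clearance.

The expected structures are therefore residual axons, debris and glial inclusions, plus possibly granule cell bodies, dendrites and hilar mossy fibres. Granule cell labelling is a mechanistic inference and far from certain, but the controls cannot dismiss it. The pipeline should include a separate granule cell class, with its processes excluded from the axon measure, and that class should be checked by Prox1 costaining in a few tau sections before the segmentation is fixed.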